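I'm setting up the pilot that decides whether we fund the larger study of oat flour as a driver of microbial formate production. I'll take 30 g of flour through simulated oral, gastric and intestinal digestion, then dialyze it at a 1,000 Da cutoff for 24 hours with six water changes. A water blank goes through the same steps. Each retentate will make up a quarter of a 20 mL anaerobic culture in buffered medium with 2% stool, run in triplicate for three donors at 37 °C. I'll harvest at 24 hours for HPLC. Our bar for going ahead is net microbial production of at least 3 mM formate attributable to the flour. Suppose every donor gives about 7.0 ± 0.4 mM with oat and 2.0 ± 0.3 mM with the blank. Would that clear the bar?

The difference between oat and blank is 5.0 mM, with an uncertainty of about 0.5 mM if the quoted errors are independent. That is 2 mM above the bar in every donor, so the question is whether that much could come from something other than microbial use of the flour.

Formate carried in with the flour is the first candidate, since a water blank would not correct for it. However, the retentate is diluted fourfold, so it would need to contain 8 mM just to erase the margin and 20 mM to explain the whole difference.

Does anything in the pilot show where the cultures started? Production is a change over time, and there is only one harvest. If both arms began at 2 mM, the flour led to 5 mM of new formate. If the oat arm began at 10 mM and the blank at 2 mM, the oat cultures lost 3 mM. Those hypothetical histories give identical endpoints.

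Chemistry would favor the first, since so small a molecule ought to wash out through a 1,000 Da membrane. Only experimental evidence, so far limited, indicates that this expectation is unsafe. Acids can remain after a full day of dialysis with six changes, and formate in an oat flour culture can begin high and fall during fermentation. That does not tell us the amount in this preparation, but it means that a low start cannot be assumed.

The result would therefore not establish 3 mM of net production. Add a sample from each vessel immediately after inoculation, including the blanks, and spin it down and freeze it at once. For each donor, compare the change over 24 hours with oat against the change with the blank, and go ahead only if the oat change is at least 3 mM greater.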